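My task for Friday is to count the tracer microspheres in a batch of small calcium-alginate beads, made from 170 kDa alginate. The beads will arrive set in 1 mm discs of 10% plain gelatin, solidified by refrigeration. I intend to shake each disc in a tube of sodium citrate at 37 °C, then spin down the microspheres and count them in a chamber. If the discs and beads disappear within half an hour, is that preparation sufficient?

Citrate dissolves calcium alginate by removing its calcium, but the loosened polymer still has to get out of whatever surrounds it. That matters in photocrosslinked gelatin methacryloyl, a chemically modified gelatin that stays solid when warm. Discs of it 1 mm thick retain 170 kDa alginate after two days in citrate, although free gels dissolve within 20 minutes. Labs get differing results there, so with that material I would follow labeled alginate and move to heat-shortened chains if only those cleared.

My discs sound similar, with the same thickness and the same alginate. However, they are plain gelatin set by cold, with no covalent crosslinks. At 37 °C the gelatin melts and disperses into the liquid. The beads will then be floating freely in citrate, with no disc left to hold anything, so their disappearance means what it appears to mean.

I have no reason to label or shorten the alginate. I'll shake the tubes until everything has dissolved, keep them warm so the gelatin stays liquid, spin down the microspheres and count them.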